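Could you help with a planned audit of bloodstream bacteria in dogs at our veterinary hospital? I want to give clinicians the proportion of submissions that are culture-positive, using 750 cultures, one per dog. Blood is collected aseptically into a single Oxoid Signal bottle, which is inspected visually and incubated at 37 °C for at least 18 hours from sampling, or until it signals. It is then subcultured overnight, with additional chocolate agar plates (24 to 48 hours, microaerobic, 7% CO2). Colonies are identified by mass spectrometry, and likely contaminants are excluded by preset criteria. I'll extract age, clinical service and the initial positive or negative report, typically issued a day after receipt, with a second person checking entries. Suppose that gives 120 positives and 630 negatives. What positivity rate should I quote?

Let's start with the arithmetic: 120 out of 750 is 16%. Now we put the report and the culture on one timeline. The initial report goes out at about a day, but we need at least 18 hours in the bottle, then overnight subculture, with 24 to 48 hours for the chocolate plates. Some bottles will signal later still. So our 630 negatives mean "no growth yet", whereas clinicians will hear "negative when finished". Slow or fastidious organisms, small inocula and bacteria suppressed by antibiotics can all appear after that report.

Could the errors cancel? Some early positives might later be excluded as contaminants, but that is a separate process, with no reason to balance late growth. If our 120 already exclude contaminants, the correction is essentially all upward. Just 15 late positives, about 2.4% of the negatives, would take us to 18%, and with the plates unfinished that many or more is quite plausible. Our second checker would only confirm that we copied the preliminary result correctly.

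So we shouldn't quote 16% as the culture-positive rate, because it is probably an underestimate. We should retrieve the final and amended reports for all 750, apply the contaminant criteria, and divide the final positives by 750. Until then, we can say only that 16% were positive on the initial report.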